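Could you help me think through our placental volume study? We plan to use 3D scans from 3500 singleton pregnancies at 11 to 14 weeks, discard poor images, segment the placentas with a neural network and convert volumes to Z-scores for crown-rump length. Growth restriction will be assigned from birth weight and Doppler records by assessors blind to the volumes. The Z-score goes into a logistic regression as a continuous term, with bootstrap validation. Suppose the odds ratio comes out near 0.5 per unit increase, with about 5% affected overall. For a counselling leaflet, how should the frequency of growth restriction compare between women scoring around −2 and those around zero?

Let's put the arithmetic on the board first. If each unit halves the odds, dropping from zero to −2 multiplies them by four. The overall 5% is not the risk at zero, because small placentas pull the average up. With roughly normal Z-scores, we get about 4% at zero, or odds of 1 to 24. Four times that is 1 to 6, or about 14%.

Now, could the straight line mislead us? If risk stayed flat and then climbed below a threshold, we would overestimate it in the middle and underestimate it in the tail. But placental capacity is graded, and growth restriction is largely defined by cutting a continuous birth weight distribution, so a smooth gradient is more plausible than a cliff. Mild curvature might move our estimate by a few percentage points, whereas changing the message would take a pronounced bend. With about 175 cases, we can look for one using a simple spline, and −2 lies within our data, with roughly 80 women below it.

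Next, we ask whether the women reading the leaflet differ from those who supplied the numbers. We discarded poor images, perhaps disproportionately from heavier women or posterior placentas. That could shift the baseline risk a little, but to distort the ratio much, exclusion would have to depend strongly on volume and outcome together. That seems unlikely for scans taken months before the outcome. Ordinary segmentation error is already reflected in our odds ratio, provided future women are measured the same way.

So we can say that growth restriction is about three and a half times as common around −2 as around zero. For the leaflet, that is roughly 14 in 100 women compared with 4 in 100, for adequate scans scored by this method. We should add that about 86 in 100 women with the low score will not have a growth-restricted baby.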